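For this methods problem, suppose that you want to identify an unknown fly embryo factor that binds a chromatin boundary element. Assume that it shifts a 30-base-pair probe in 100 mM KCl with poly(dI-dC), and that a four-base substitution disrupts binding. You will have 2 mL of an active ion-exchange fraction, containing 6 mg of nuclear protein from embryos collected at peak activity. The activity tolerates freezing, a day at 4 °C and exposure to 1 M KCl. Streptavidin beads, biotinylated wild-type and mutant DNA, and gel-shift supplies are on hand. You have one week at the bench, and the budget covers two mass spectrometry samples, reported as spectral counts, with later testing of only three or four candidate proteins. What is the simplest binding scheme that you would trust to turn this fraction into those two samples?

My first thought is to split the fraction, bind once to wild-type or mutant beads, and submit both eluates. The mutation should exclude my factor while leaving most other binders alone. But would I see that difference?

If the factor were one part in 100,000, purely for illustration, each 3 mg half would contain 3 mg/100,000 = 30 ng. Just 0.1% background carryover would give 3 mg × 0.001 = 3 µg. My eluate could shift the probe beautifully yet yield only a few spectra from the factor, indistinguishable from chance differences among contaminants. With no replicates and only three or four follow-ups, I need real purity before mass spectrometry.

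Harsher washing might lose the factor, since surviving 1 M KCl doesn't mean staying bound in it. That tolerance does let me elute with salt, dilute and bind again, and two quick cycles fit within its day of stability. Salt elution also leaves most streptavidin behind. A second cycle risks losing material or a necessary partner, but I can detect that by gel shift.

I also need the samples to differ only in those four bases. Comparing twice-purified wild-type material with mutant preclearing beads would confound sequence with handling, so both arms need identical treatment.

I would therefore run two parallel, two-cycle purifications, giving 1 mL to wild-type beads and 1 mL to equally loaded mutant beads. I would bind at 100 mM KCl with poly(dI-dC), wash, elute in a small volume of 1 M KCl, and dilute tenfold with KCl-free buffer (1 M/10 = 100 mM). Each eluate would then go onto fresh beads of the same type with competitor, followed by washing and salt elution.

My one precaution would be to gel-shift the flow-throughs and eluates at matched salt, submitting the frozen final samples only if activity follows the wild-type arm. I am fairly confident of selective recovery, and moderately confident that the factor or its subunits will rank among the top four candidates.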